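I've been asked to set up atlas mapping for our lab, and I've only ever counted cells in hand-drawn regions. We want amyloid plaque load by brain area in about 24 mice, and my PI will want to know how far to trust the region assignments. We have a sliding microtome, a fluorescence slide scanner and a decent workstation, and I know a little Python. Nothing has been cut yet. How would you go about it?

I'd use QuPath to detect plaques and ABBA, a Fiji plugin, to align sections to the Allen atlas. Both are free. QUINT is a good alternative if you prefer ilastik for segmentation. Pilot two brains first.

1. Perfuse, postfix overnight in 4% paraformaldehyde and sink in 30% sucrose. Nick one hemisphere to mark the side.
2. Cut frozen 40 µm coronal sections into six series, keeping them in order and storing spares in cryoprotectant.
3. Stain one series with an amyloid antibody and DAPI, mixing groups across batches. Scan at 10x with fixed exposures.
4. Position sections with DeepSlice within ABBA, check the cutting angle, then run affine and spline registration. Use DAPI so plaques can't influence alignment.
5. Train one pixel classifier, blind to group, and check it against hand outlines. Exclude folds, then divide summed plaque area by summed region area for each mouse.
6. In about six brains spanning your groups, have two people independently outline key regions without seeing the overlay. Compare their boundaries and plaque loads with each other's and the atlas's, since human disagreement limits the accuracy you can demonstrate.

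Expect boundaries to be uncertain by roughly 100 to 200 µm, which suits hippocampus and large cortical areas but not thin layers. For your PI, shrink and expand regions by 100 µm and show which conclusions survive.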